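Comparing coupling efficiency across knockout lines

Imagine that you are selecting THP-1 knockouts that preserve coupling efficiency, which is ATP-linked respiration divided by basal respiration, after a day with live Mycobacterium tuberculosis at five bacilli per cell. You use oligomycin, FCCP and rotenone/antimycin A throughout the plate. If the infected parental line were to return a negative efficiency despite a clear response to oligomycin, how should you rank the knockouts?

Repair the denominator first. In this infection, FCCP pushes the closing rotenone/antimycin A reading above baseline, so subtracting it makes basal respiration negative. The ATP-linked numerator is unaffected.

Repeat with matched wells lacking FCCP for every line and condition. From those, calculate efficiency as (baseline − post-oligomycin rate) / (baseline − closing rate).

Suspect the knockouts' values too. You could accept a line's original figure if its wells with and without FCCP ended at the same rate, below baseline. Rank the lines on their FCCP-free efficiencies.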